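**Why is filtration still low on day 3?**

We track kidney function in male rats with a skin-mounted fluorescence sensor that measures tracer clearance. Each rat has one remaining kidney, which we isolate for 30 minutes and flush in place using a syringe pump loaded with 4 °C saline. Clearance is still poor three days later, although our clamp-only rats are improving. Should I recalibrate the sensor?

Readings like these can arise when saline replaces blood in an ischemic kidney and causes real tubular damage. Half an hour of warm clamping is mild, while cold saline can make injury worse and longer-lasting, whichever instrument measures it.

Load the pump with a preservation solution such as histidine-tryptophan-ketoglutarate (HTK) at 4 °C, where it works best. Saline at 15 °C is about as damaging as at 4 °C. Experience differs between labs, so compare both fluids under identical surgery, confirming with creatinine and day 5 histology before blaming the sensor.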